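To find protein fragments that activate genes, malaria researchers attach candidates to a DNA-binding carrier, TetR, and measure the signal lost when a drug detaches it. But the bare carrier can itself activate the reporter, for reasons unknown. When an assembly is removed whole, one component can be credited with another's effects.

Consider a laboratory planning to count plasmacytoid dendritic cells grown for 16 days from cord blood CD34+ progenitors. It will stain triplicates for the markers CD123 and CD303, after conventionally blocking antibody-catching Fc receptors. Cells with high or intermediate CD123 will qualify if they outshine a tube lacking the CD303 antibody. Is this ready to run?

An antibody is also an assembly, and omitting it removes every way it can attach. Its recognition site corresponds to the candidate fragment, and the remainder to the carrier. Here, intermediate cells can stain mostly nonspecifically, probably through the receptor CD64, despite that block. The count could be severalfold too high.

The plan needs a blocking comparison first. Human IgG combined with a commercial Fc blocker nearly extinguishes the false signal, sparing CD123-high cells. Test it beside the existing block, starting with 2.5 µL each of IgG and TruStain FcX in 50 µL for 15 minutes at room temperature. Stain without washing, and count the CD123-high cells whose CD303 remains.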